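Dear colleague,

Complementation is meant to prove that a gene causes a defect by supplying a good copy. In Pseudomonas lacking parB, a copy inserted beside the broken one can restore apparently normal protein levels while the bacteria still misplace their chromosomes and swim poorly. Nobody knows why.

Microscopists have a similar difficulty with LOVTRAP, which parks a protein on mitochondria until light frees it. Darkness quickly resets the light sensor, so one assumes the protein is parked again. It may remain adrift, probably partly because the anchors aggregate. The mechanisms differ, but each time one restored component is mistaken for a working whole.

Now to your plan.

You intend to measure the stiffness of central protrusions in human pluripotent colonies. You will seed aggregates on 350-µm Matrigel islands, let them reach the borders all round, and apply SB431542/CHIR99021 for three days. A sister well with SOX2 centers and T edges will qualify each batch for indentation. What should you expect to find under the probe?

You too are qualifying the whole by one part. Your sister well is the protein blot or the reset sensor, while raising a protrusion is the demanding task, like sorting chromosomes or recapturing cargo. I expect your batches to pass and your probe to land mostly on domes, whose stiffness you would report under the wrong name.

The domes are something no analogy could predict. They are simply what confluent islands tend to make, usually with fates correctly arranged, though the evidence comes mainly from one line. So inspect the afternoon after seeding, and add 10 µM SB431542 and 3 µM CHIR99021 once most islands are half covered or more, with matrix still exposed. Reseed more thinly if they have closed. Before indenting on day three, view each colony from the side and require a distinct peak on a flat base.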